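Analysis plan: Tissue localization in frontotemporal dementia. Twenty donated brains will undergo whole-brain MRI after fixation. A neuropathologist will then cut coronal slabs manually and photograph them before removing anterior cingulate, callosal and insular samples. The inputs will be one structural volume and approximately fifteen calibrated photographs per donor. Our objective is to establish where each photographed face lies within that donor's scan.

The conventional first choice would be to fit each face as one mildly curved surface. That model cannot represent an abrupt depth change at the midline, which can arise as the fissure widens or narrows and the hemispheres apparently shear front to back. Because two of our targets are medial, we will register the hemispheres separately and blend the results.

**Preparation.** We will draw left and right 3D MRI masks and reduce grayscale photographs to MRI resolution. A bounded, gradient-free optimizer will minimize summed Euclidean distances between the two images' modality independent neighborhood descriptors, computed from each pixel's eight neighbors.

**Fitting.** Each mask will pass through four stages.

1. A rigid search will cover about 20 mm of depth and 30° about each axis, with coarse-to-fine refinement of the leading poses.
2. A 3D affine fit will follow.
3. In-plane displacements will be estimated at about 32 evenly distributed points, with Gaussian radial basis interpolation.
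4. In-plane and through-plane displacements will be optimized jointly, so that depth can replace spurious stretching. Depth bounds will be ±7 mm, because real displacement can be about double a 3 mm limit.

**Blending.** The final mapping will be T(x) = w(x)T_left(x) + (1 − w(x))T_right(x). As an untested working choice, w will pass smoothly from one to zero across the midline, over a width selected for callosal agreement and absence of folding. A bilateral fit will be accepted only where both sides and the midline already align.

**Quality control.** Gray-white overlays will be reviewed after each stage and after blending. Mismatched anatomical patterns will prompt a new depth search, and Jacobians showing much more than 10% local size change will prompt review. Since the case for blending rests on visual assessment, we will report errors at independent landmarks separately for left, right and midline tissue.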